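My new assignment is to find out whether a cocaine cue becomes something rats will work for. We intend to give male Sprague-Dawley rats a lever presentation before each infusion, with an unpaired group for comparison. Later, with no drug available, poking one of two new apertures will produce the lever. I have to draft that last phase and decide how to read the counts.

Above all, I should commit to about four daily tests before seeing any data. One session is tempting because it minimises extinction, but it can miss the effect of an ethanol-paired lever in non-deprived male Long-Evans rats. There, only sign-trackers, which engage the lever in training, prefer the active aperture, and only during some later tests. Briefly introducing the apertures beforehand doesn't guarantee earlier detection.

I can't assume cocaine behaves that way. Food cues usually need just one session, and outcomes depend on the lab too. Four days is my starting design, and it still gives me the first-session reading.

I'll score lever engagement during training, then compare paired and unpaired rats on active minus inactive pokes, using contrasts fixed in advance and adjusted for multiple testing. Contact with the earned lever won't count as proof of reinforcement.

To learn our timing, I'll chart the first cohort by day and group, with confidence intervals and any sign-trackers shown apart. The draft will require all four sessions, even if the first is flat.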